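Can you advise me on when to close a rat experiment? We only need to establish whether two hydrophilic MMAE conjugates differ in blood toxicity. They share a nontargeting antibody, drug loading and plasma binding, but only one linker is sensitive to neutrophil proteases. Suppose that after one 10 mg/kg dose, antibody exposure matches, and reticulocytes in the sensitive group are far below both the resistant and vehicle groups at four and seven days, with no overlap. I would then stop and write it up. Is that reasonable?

Stopping after one injection is common, and its flaw is that it can produce a misleading tie. Matched hydrophilic conjugates may both leave reticulocytes near control at a week, even though the sensitive linker depletes marrow much more after four weekly doses. Similar early counts therefore settle nothing and call for the month-long schedule.

In the outcome you describe, the conjugates have already separated clearly. Their binding and antibody exposure match, so neither offers an alternative explanation. Three more doses would spend material and animal time on a question you had answered.

For the write-up, plot each rat's counts at four and seven days beside the vehicle values from the same day. Put the loading, plasma binding and exposure data next to them, so readers can see that the comparison is fair. State the dose, and describe the finding as a difference after a single administration.

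With that result, close the experiment and conclude that the sensitive conjugate is the more toxic by this measure.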